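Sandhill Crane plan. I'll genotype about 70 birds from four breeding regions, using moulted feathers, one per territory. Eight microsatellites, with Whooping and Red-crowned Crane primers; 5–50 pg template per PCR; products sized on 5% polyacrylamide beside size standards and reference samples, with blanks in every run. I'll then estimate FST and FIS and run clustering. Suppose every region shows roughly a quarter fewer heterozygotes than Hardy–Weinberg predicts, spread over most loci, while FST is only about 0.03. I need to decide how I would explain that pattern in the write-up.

Let's start with what the gel responds to, which is whichever alleles amplified. One band can mean a homozygote or a heterozygote with an allele missing. A diploid crane cell holds roughly 2.5–3 pg of DNA, so we are giving each PCR only about 2–20 copies of each allele, and fewer are intact in weathered feathers. Random allelic dropout is therefore likely. If these cranes mated entirely at random and we miscalled one heterozygote in four, we would see exactly this deficit, across loci and regions. Blanks and good reference DNA would look fine.

Could the borrowed primers be responsible? Mismatches can create null alleles, but these species are close relatives, and nulls usually affect particular loci. Could it be biology? An FIS near 0.25 requires inbreeding equivalent to sibling mating, or hidden subdivision far stronger than an FST of 0.03 suggests. Neither is plausible in such mobile birds.

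We should write this up as probable allelic dropout from scarce, degraded template, without claiming inbreeding or cryptic populations. To check, we repeat apparent homozygotes in about seven independent PCRs, with more template where possible, and ask whether homozygosity tracks poor DNA yield. Dropout will reveal second alleles on repetition, whereas true nulls will persist. We then recalculate from consensus genotypes. Random dropout affects FST much less, so weak differentiation probably stands, but clustering that assumes Hardy–Weinberg proportions needs rerunning.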